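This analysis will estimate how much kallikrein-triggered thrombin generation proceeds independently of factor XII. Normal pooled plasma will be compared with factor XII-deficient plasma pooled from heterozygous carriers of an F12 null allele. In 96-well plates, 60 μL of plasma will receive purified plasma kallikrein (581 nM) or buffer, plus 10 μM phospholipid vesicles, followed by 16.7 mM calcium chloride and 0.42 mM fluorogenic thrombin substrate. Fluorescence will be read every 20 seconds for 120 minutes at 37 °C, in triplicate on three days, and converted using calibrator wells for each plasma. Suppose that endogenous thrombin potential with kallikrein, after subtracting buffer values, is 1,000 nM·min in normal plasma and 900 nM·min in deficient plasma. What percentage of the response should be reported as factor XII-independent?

I'll start by following a factor XII molecule into the supposedly deficient well. Its donor carries one null allele and one working allele, so it is a normal protein, present at roughly half the usual concentration. Pooling carriers only averages that level. I would expect around 150 to 200 nM in the plasma, before dilution in the well.

When kallikrein arrives at 581 nM, comparable to activating all the prekallikrein in plasma, my molecule meets a large excess of its own activator. Cleavage needs no calcium, so it can begin during the wait before recalcification. C1 inhibitor and alpha-2-macroglobulin remove kallikrein over minutes, but meanwhile factor XIIa forms and activates factor XI and more prekallikrein. Once calcium arrives, factor XIa activates factor IX and the ordinary thrombin burst follows. The pathway meant to be absent has been running from the start.

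Could that residual factor XII be too little to matter? It would have to contribute almost nothing, yet even a few percent of normal can support appreciable contact activation, and here I have about fifty percent. Endogenous thrombin potential also saturates, depending largely on prothrombin and its inhibitors once the trigger is adequate. Kallikrein can activate factor IX directly, but 900 against 1,000 nM·min is quite plausible even with no such bypass. Subtracting buffer wells cannot help, because they lack the kallikrein-driven activation of factor XII.

I would therefore report no factor XII-independent percentage. The 90% figure only says that plasma with roughly half-normal factor XII retains 90% of the response. To estimate independence, I would use plasma from donors with two null alleles, or immunodepleted plasma, verified below 1% factor XII. I would add a factor XIIa blocker before the kallikrein to cover remaining traces, include a factor XII add-back, and compare lag time and peak as well as thrombin potential.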